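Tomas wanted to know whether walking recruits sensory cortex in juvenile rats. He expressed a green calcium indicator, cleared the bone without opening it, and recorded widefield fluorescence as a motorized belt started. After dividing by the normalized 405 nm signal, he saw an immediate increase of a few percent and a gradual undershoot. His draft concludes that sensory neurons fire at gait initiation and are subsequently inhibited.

The draft lacks the control that decides its conclusion, which is rats expressing calcium-insensitive GFP. In mice, locomotion can give this very waveform through cleared bone with no indicator present. Blood absorbs both incoming and emitted light, and rapid narrowing of overlying vessels is one unconfirmed explanation for the brightening. Dividing by 405 nm fluorescence may not cancel it, as the two wavelengths travel through tissue differently. The evidence is narrow, and Tomas must establish whether it carries over to rats.

He should prepare GFP animals of the same age, with the same expression pattern and skull treatment, and record them on his rig at identical belt speeds. He should then apply his division unchanged and inspect both the onset and the undershoot. If both flatten, his correction is reasonable to keep. Otherwise, he should subtract the GFP average, bootstrap rats and then belt starts, and claim only clear differences.

Swapping bone for glass may remove most of the initial artifact, but he should expect the slow dimming to remain.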